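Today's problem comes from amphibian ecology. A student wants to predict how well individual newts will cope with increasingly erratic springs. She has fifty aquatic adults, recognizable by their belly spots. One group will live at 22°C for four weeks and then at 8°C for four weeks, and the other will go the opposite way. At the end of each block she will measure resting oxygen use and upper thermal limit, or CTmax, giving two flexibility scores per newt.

Notice that half her cold readings will come from animals that were warm, and heat tested, only four weeks earlier. They may still carry that history as higher CTmax and lower metabolism. Going from cold to warm seems to leave no such mark. So she could understate tolerance flexibility and overstate metabolic flexibility, and averaging her groups gets rid of only half the problem.

Does this happen in newts? Our evidence is from just one kind of fish, elapsed time could contribute, and the fixes haven't been validated. She needs checks of her own.

Her best move, since she cares about individuals, is to put everybody through 8°C first and then through four weeks at 22°C. Alongside them go controls that never change temperature, to expose seasonal and retesting effects.

Suppose she insists on two groups. Then the downward leg gets six to eight weeks, and she watches for a plateau in identically treated spares, sampling each just once. Oxygen measurements precede heating. She limits warm CTmax trials before the cold block, and some newts skip them altogether, which helps her tell hardening from sluggish acclimation.

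Her model is `trait ~ temperature * order + log(mass) + sex + (1 | newt)`. She logs metabolism and adds tanks if they are replicated. She doesn't add period, because that is the interaction under another name, and she needs replicate readings before adding individual slopes.

Now comes the key comparison, group against group at each temperature, with confidence intervals. If they separate only at 8°C, her average temperature effect should come from block one. Her scores are warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism, and any conclusion must survive within each group.

Last, she checks the spreads and fits separate variances if needed. Should change correlate with cold value, remember that unrelated readings already yield R² = Var(cold)/[Var(cold) + Var(warm)]. That alone proves no trade-off.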